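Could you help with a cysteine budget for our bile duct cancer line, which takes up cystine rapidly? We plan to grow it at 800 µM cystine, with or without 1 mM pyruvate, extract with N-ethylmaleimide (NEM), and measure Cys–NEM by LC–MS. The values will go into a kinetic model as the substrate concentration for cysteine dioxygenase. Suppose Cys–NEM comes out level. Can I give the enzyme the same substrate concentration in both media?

Your media differ in pyruvate, and your model needs free cysteine. In cells like yours, pyruvate binds cysteine as the adduct 2MTDC, which NEM extraction depletes. NEM draws cysteine out of reversible adducts, so Cys–NEM measures chemically available cysteine. A level reading may hide a fall in the free pool.

Match pyruvate if the model allows it. Otherwise, extract parallel wells from both media, one set with NEM and one with plain 80% methanol. Measure 2MTDC in both and triose phosphates in the plain set. Pre-react a known amount of cysteine with excess pyruvate and run it through both solvents. Use that standard to convert the cells' lost 2MTDC signal into cysteine equivalents, then divide by Cys–NEM to estimate the bound share.

Expect the irreversible cysteine–triose phosphate conjugates, 1DC and 3GC, to fall with pyruvate. Less free cysteine is a likely reason, but drained triose phosphates could also explain it, and neither conjugate gives a concentration.

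If the bound share is small, keep Cys–NEM, labelled as available cysteine. If it is substantial and differs between media, report 2MTDC separately and do not assume equal substrate concentrations.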